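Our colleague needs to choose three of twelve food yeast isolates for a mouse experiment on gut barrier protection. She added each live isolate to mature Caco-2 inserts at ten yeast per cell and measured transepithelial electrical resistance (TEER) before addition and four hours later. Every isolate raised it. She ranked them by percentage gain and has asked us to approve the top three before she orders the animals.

All twelve isolates raised resistance while live yeast were sitting on the cells. Harmless and damaging yeasts both do this for roughly six hours, possibly by accumulating on the surface, and the rise can hide opening junctions. This shortlist could therefore include a strain that weakens the barrier.

She should postpone the order and rank the isolates by dye passage, using TEER only to qualify fresh inserts. Lucifer Yellow goes in apically at 1 mg/mL with the yeast, and also into yeast-free controls. She should read basal fluorescence (425 nm excitation, 540 nm emission) at the start and hourly for at least seven hours, with a pilot setting the endpoint.

Each isolate's score is 100 times its fluorescence gain divided by the control gain. Scores reliably below 100 support tightening, while those reliably above 100 disqualify the isolate. Finalists should also pass a cell-death assay and preserve membrane ZO-1 and occludin.

The resistance effect is documented for only three species, but these measurements will test her isolates directly. Fewer than three may qualify.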